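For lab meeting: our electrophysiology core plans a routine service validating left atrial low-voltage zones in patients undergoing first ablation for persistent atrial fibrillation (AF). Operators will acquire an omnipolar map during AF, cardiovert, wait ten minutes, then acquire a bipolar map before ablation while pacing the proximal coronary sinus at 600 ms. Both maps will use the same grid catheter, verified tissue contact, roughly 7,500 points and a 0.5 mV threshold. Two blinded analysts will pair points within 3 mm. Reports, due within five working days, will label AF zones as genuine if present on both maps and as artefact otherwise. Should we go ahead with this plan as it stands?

The acquisition looks sound to me. Verified contact and a shared catheter remove the obvious technical causes of low voltage, while dense sampling and 3 mm pairing should be adequate for sizeable zones. Ten minutes is a reasonable wait after cardioversion, since prolonged stunning is mainly mechanical, and mapping before ablation excludes lesion effects.

The labels ask for more, though. To call an AF-only zone artefact, I need diseased tissue to have low voltage in any rhythm, 0.5 mV to mean the same thing on both maps, and the paced map to miss nothing real. I trust the first of these least.

Suppose a patch contains surviving muscle bundles separated by interstitial fibrosis. Paced at 600 ms from one direction, the bundles recover fully and may activate almost together, giving well over 0.5 mV. During AF, wavefronts arrive three or four times as often from changing directions, conduction breaks up, and the voltage falls. That patch is diseased and might help sustain AF, yet we would report it as artefact. Healthy muscle can also fall below 0.5 mV during AF through wavefront collision, so the same result has two explanations that these maps cannot separate.

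Could omnipolar recording rescue the interpretation? It reduces dependence on catheter orientation, but cannot remove rate-dependent changes in conduction. Switching to bipolar recording also changes the method along with the rhythm. A paced wavefront crossing a bipole at right angles can give low voltage in healthy tissue, although taking the larger of the grid's orthogonal pairs limits this. Neither blinding nor additional points will correct these systematic differences, and an operator could rely on the resulting label at a repeat procedure.

I would not launch the service as written, because it risks dismissing real substrate as artefact. I would run it as a comparison between rhythms, using omnipolar voltage for both maps and reporting zones as low in both rhythms, in AF only or during pacing only.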